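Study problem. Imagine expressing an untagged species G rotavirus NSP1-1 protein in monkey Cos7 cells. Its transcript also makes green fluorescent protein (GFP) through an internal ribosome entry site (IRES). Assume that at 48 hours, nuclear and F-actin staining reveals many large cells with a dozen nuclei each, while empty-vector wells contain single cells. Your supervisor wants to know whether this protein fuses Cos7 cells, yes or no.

**When can this design mislead?**

It can mislead when nothing fuses. In human 293T cells, two species I NSP1-1 proteins fuse alone at 18 hours, yet give green, unfused cells from IRES-GFP at about 48 hours, for unresolved reasons.

**Does that apply here?**

No. These cells have plainly fused, and the control cells have not. Neither reduced expression nor late scoring, the suspected explanations for missed fusion, could create that difference.

**What should you report?**

Report that the protein fuses Cos7 cells, and keep using the construct with no further comparison.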